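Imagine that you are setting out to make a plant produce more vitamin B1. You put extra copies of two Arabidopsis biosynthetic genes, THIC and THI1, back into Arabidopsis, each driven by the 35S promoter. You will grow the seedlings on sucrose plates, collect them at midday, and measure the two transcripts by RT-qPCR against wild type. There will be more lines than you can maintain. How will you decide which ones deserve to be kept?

An ordinary RT-qPCR reading adds together the transcript from your transgene and the transcript from the plant's own gene. In these seedlings, that total can stay about normal for both genes while free thiamin goes up more than tenfold. Select on totals and you will throw productive lines away.

My strong suspicion is that the plant dials down its own copies as yours come on. We do know that thiamin pyrophosphate, or TPP, represses native THIC through a riboswitch in its 3′ untranslated region, and a coding-sequence transgene has no such switch. Native THI1 can fall too, though I couldn't tell you how.

So first, and most importantly, run a transgene-specific assay beside the total for each gene. Make sure wild type gives nothing. My starting arrangement would be to take RNA and metabolites from the same plates at the same hour, scaling totals to wild type and transgene signals to a weak confirmed overexpressor. Those are different rulers, so you cannot divide one by the other to get the transgene's share. If you want to test my suspicion, amplify an untranslated region that is absent from the construct and present in every splice variant.

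Second, measure the vitamin, because an expressing line can still yield poorly. As a first try, extract 120 mg of seedlings at 74°C for 30 minutes. Give half the extract 10 U of acid phosphatase at 45°C, give the other half an equal volume of water at 4°C, and leave both for 24 hours. Use LC-MS/MS to quantify thiamin, thiamin monophosphate and TPP in the untreated half. Their molar sum should agree with thiamin in the treated half, which is your total B1.

Third, report free thiamin and total B1 separately. Free thiamin is only about 3% of the wild-type pool, and the total will roughly triple at most. If TPP falls, it may not rise at all.

Keep the lines that express your transgenes, and, since you want more vitamin, maintain those with the highest total B1.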